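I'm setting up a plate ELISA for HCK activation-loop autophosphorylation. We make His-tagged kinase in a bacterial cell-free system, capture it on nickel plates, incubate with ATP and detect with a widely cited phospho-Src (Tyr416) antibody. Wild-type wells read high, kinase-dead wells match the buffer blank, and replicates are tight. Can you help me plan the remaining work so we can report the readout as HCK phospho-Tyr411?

Your priority is a set of Y411F wells. Each well sums antibody binding over the whole captured protein, and the dead kinase lacks all autophosphorylation. Binding to another phosphotyrosine would therefore give the same clean separation and tight replicates. Citations and similarity to Src cannot exclude that.

1. Produce wild type, kinase-dead and Y411F with the same extract and ATP treatment.
2. Probe parallel wells with phospho-Src, general phosphotyrosine and total HCK antibodies. Include other candidate antibodies now, and choose by performance.
3. After blank correction, divide each phospho-reading by total HCK and subtract the kinase-dead ratio. Exclude samples whose total is near the blank.
4. Accept the Tyr411 label if Y411F falls to background with your antibody but remains positive for general phosphotyrosine. If both vanish, the mutant may just be inactive, so map the site by tandem mass spectrometry.
5. If Y411F stays positive with your antibody, call the readout tyrosine autophosphorylation. Do not use wild type minus Y411F as occupancy, because the substitution can change activity toward the other sites.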